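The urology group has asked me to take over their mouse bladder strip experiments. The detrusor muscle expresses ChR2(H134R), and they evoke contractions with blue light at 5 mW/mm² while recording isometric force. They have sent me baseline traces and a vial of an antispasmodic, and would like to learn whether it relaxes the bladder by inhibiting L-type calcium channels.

That 5 mW/mm² worries me. In arteries, light this strong alkalinizes cells and preserves contraction under L-type block, seemingly by letting calcium through ChR2. I could wrongly rule out the drug's real mechanism. I can't assume arterial thresholds hold in bladder, so I'll map force from 0.01 to 7 mW/mm², then repeat with enough nifedipine to nearly eliminate KCl contraction. I'll test the antispasmodic on fresh strips only where nifedipine takes away at least 95% of the light response, and check that intracellular pH holds steady there.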